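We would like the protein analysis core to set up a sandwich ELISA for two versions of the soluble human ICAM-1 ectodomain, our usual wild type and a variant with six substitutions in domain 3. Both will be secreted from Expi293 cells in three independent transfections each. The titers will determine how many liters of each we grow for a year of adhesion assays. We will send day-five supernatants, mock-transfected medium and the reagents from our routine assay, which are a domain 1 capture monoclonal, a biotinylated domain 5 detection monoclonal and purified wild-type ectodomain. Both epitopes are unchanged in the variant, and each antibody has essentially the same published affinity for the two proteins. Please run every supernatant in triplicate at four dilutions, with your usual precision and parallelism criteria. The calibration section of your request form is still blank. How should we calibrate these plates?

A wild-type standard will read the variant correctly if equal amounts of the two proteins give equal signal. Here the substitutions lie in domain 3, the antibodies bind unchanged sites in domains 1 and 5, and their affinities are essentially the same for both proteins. Yet none of that tests the complete sandwich on the variant. Would we notice if it were detected less efficiently once captured? Suppose each molecule gave half the usual response. It would look like half as much wild type at every dilution and in all three transfections, passing both our precision and parallelism criteria. Mock medium would show nothing amiss either. Such a difference is possible, because binding at one domain can affect the shape or accessibility of another, and the altered domain lies between your two epitopes. It is only a risk, but any error would carry straight into a year's culture volumes.

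I would therefore enter two standards on the form. We need a small amount of purified variant, made in the same cells and by the same process as the wild type, with both stocks quantified independently by absorbance at 280 nm. We will dilute them side by side in matched mock medium and read each supernatant from its own protein's curve. I would share a standard only after equal known amounts had given equal signals.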